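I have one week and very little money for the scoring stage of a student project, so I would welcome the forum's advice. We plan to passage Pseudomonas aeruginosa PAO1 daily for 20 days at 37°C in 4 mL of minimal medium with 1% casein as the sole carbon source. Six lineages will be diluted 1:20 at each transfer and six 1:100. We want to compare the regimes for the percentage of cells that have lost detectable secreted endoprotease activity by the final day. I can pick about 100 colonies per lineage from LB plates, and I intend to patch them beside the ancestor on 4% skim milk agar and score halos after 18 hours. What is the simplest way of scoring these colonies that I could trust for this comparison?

Does a milk halo measure what you want? I think so, because clearing reflects secreted enzymes cutting casein, the very substrate your lineages grew on. It would not identify a particular mutation, but your question concerns detectable activity.

Could the LB step distort the count? Producers and nonproducers both grow on LB, and a heritable loss will persist through one round of colony growth. Picking without regard to size or appearance keeps the sample representative.

Might nonproducers fail to grow on milk and be missed? Milk supplies some nutrients besides intact casein, and a patch starts with many cells at a known position. I would expect visible patches, and an empty position simply isn't a scorable result.

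Could the neighbouring ancestor make a negative look positive? Its quorum signals could restore a mutant that only lacks signal production, but the losses expected on casein are mainly in the receptor LasR, which extra signal generally does not rescue. Its halo could also spread beneath a close neighbour, although that is visible and ordinary spacing prevents it.

Is 18 hours a fair endpoint? Some mutants clear milk weakly or late, so longer incubation could change their category. A fixed time defines detectable equally for both regimes, and the ancestor shows that each plate worked. Regrowth on LB also removes carried-over enzyme and physiological differences between the cultures.

Are 100 colonies enough? At worst, the sampling standard error is the square root of (0.5 × 0.5 / 100), or five percentage points per lineage. Independent lineages may well differ by more, so extra picking would probably buy little. Your replication is the six lineages per regime.

So what would I do? I would keep your plan, patching well apart and scoring each grown patch at 18 hours as halo or no halo beyond its edge, with weak halos counted as positive. Then I would calculate the percentage negative for each lineage and compare the two sets of six. I am confident this will score the phenotype fairly and reveal a large difference between regimes, though a small one may go unresolved.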